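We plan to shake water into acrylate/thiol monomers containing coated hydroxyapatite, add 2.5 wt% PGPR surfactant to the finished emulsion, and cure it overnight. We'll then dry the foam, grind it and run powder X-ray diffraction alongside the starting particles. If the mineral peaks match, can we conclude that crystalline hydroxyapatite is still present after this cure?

Your sequence catches my eye because one stabilizer reaches the droplets after another has covered them, which can blunt its effect. A little surfactant added last can leave pores closed, probably because the particle shells admit too little of it. People who need open pores can try adding it, diluted in monomer, before shaking in the last water portion, since premixing can spoil the emulsion. Results vary between labs, so they should confirm windows by microscopy.

For closed pores to mislead you, however, your measurement would have to depend on passage between them. You are grinding the foam, and X-rays reach the mineral through polymer anyway. Your pores may well be closed, but matching peaks would still show that crystalline hydroxyapatite is present. Keep your order of addition and run the diffraction as planned.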